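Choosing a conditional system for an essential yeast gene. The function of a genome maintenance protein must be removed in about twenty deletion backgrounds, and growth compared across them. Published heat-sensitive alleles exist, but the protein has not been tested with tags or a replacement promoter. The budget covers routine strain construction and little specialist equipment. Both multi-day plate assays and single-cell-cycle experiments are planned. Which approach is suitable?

Use a published temperature-sensitive allele. It is already characterised, needs only incubators and a shaking water bath, and suits both assays.

1. Link it to a marker, cross it into the deletions at 23 to 25°C, and promptly freeze two independent isolates of each.
2. Spot dilutions across roughly 25 to 37°C, including wild type and single mutants, since some deletions are heat sensitive.
3. For single cycles, arrest in G1, shift to 37°C for 30 to 60 minutes, then release into warm medium.
4. Confirm key interactions with a second allele, as they can be allele specific.
5. Such alleles can be mutagenic, so both isolates may acquire suppressors. Before interpreting a rescue, backcross and, given an antibody, blot at restrictive temperature beside the single mutant, since the protein may simply be restored.

If heat or suppressors confound the results, try an auxin-inducible degron, first checking that the tagged protein works and is depleted. Promoter shutoff is usually too slow for single-cycle work.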